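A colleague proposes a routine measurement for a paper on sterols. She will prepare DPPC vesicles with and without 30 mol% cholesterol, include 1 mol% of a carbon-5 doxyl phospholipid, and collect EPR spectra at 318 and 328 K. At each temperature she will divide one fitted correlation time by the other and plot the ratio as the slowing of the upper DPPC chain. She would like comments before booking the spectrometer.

The plot's interpretation needs support. Simulated fluid DPPC gains much order at carbon 5 with cholesterol, with almost the same effective time, although the doxyl probe becomes about twice as slow. Because findings vary between labs, she should check her system.

She should simulate both labelled bilayers at both temperatures, following the cross products of the probe's N–C bonds and the host's C–H bonds at that carbon. Fitting each P2 autocorrelation with two exponentials and a plateau separates order from the weighted mean time. Unless both times change by the same factor, within small errors from independent runs, she should title the plot "probe slowing".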